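A measurement with two sources can rank cases by the wrong one. Information scores used to find excitatory connections rise when one neuron's spike predicts another's firing, but also when it predicts silence. Unconnected pairs can therefore crowd the top ranks.

Likewise, scaling dopamine transporter scans to a template gives small-headed people an oversized striatum. A fixed number of its brightest voxels then samples only the core, and binding reads high. In both cases, something incidental passes for the property sought.

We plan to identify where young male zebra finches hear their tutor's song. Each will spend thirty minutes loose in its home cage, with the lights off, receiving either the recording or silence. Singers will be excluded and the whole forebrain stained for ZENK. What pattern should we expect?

ZENK also has a second source, movement, and the playback group is likely to have more of it. Song can set half or more of zebra finches hopping even in darkness, though the fraction for juveniles needs checking. Expect real auditory induction, plus movement patches around the song nuclei that could pass for tutor-song areas. The neuron and scan scores can be recalculated, but no calculation separates hearing from movement unless the groups overlap in activity.

1. Estimate from an infrared pilot what fraction stay awake, silent and still, and divide the required sample by it.
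2. Score movements blind throughout the session and the hour before.
3. Fix one stillness limit for both groups from resting controls, before examining tissue.
4. Map hearing from qualifying birds, and process movers separately.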